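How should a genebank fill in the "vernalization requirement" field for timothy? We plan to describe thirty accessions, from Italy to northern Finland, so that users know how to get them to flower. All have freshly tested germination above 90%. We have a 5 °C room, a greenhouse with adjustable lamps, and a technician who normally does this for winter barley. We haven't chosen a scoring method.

Weak seed is the usual concern with stored collections, but your germination tests take care of that.

Pay more attention to the move from one crop to another. An established assay carries an assumption that its reading is tied to the property being described. In a new species, other processes may govern that reading, so the assay can return tidy negatives for positive material.

Your technician may well reach for final leaf number, which falls with chilling in barley. In timothy it can be low even in plants that never flower, possibly because growth goes into side tillers. The catalogue would understate the need for cold, and users could raise plants that give them no seed.

Timothy leaf counts often stay flat despite a strong response, so base the entry on flowering:

Chill vegetative plants in short days for 0, 2, 10, 12 and 15 weeks, including known northern and southern checks. Move them together to 15–20 °C and 16 h days. For about 100 days, record heading dates and non-heading plants, and classify tillers as vegetative, elongating or generative.

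Enter "cold-requiring" if only chilled plants head, "facultative" if cold advances or increases heading, and "unresponsive" if heading is equally quick and complete without it. Repeat before publishing, and put the photoperiod in the entry itself. A northern accession that requires cold at 16 h can flower unchilled at 20 h.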